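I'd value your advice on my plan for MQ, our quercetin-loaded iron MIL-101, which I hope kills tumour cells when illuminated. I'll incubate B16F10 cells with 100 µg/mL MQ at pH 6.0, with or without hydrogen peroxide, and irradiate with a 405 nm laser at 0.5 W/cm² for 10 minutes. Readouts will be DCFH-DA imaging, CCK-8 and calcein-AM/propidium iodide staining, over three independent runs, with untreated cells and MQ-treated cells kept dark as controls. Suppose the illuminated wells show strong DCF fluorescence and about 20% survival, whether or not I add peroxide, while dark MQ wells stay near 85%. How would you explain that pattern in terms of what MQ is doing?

Let's start with the dose: 0.5 W/cm² for 600 seconds is 300 J/cm². Comparing lit and dark wells assumes that light alone is harmless, which is often reasonable for red or near-infrared treatment of unpigmented cells. At 405 nm, however, cellular flavins and porphyrins absorb and generate reactive oxygen species, as does riboflavin in the medium. B16F10 cells can also contain melanin, adding heating and photochemistry. Tens to hundreds of J/cm² of violet light can injure cells, so our dose could plausibly explain much or all of the killing, particularly at pH 6.0. Neither control tests this.

DCFH brings a similar assumption, namely that illumination doesn't itself drive the signal. If the probe is present during exposure, photo-oxidation can brighten it. Even if we load afterwards, it cannot tell us what absorbed the light. Matching propidium iodide staining would confirm death while leaving its cause open.

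We might read the peroxide independence as MQ making its own oxidants. But direct phototoxicity predicts the same pattern, and a response already near its ceiling could hide a Fenton contribution.

So we can say that MQ is only mildly toxic in the dark, but we cannot yet credit it with the illuminated result. Light itself is likely to contribute substantially. Let's irradiate MQ-free cells in the same pH 6.0 medium, with and without peroxide, monitoring temperature and including cell-free probe wells. We then lower the dose until light alone spares most cells. Killing there beyond the combined separate effects of light and MQ would support photoactivation.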